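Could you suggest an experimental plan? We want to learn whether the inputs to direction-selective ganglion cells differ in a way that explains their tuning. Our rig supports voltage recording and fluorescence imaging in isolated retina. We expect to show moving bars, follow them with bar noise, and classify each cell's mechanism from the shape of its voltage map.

Put your effort into mapping the inputs one by one. In ganglion cell simulations, differences in input size or surround create selectivity without distinctively changing the voltage map, with center size nearly matching kinetics in effect. Inhibitory differences also leave no signature. Your classification could therefore miss these mechanisms.

Begin with a few cells whose preferred direction you have measured. Image glutamate release in small regions on the entry and exit sides during flashes and bar noise. Check whether you can resolve differences in width, surround and timing against the scatter between repeats.

If you can, sample across the dendritic field, with bars perpendicular to the preferred axis and further orientations to detect elongation. Extract each input's time course at its center and its spatial profile at the peak, then regress these on position, allowing for cell and animal. Try summing the fitted inputs to predict withheld motion responses. If that succeeds, equalize properties singly to estimate their contributions.

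Assign mechanisms from that analysis, and exclude none of these spatial or inhibitory ones because a voltage map is upright.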